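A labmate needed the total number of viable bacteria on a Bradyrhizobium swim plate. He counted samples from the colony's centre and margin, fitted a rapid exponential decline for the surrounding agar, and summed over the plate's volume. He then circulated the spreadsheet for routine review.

Agar that looks empty can hold many swimming Bradyrhizobium cells, roughly 10⁷ CFU/ml at 4 mm past the margin and 10⁸ between colonies. Haze conceals cells and some apparently swim ahead, so an assumed steep decline can fall 100-fold short. He should replace the fitted tail with counts at several distances, out to the detection limit. That means dispersing each agar sample, plating 10⁻² to 10⁻⁶ dilutions and dividing colonies by plated millilitres times total dilution. These rough densities come from one strain in 0.35% agar, so his own counts should decide.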